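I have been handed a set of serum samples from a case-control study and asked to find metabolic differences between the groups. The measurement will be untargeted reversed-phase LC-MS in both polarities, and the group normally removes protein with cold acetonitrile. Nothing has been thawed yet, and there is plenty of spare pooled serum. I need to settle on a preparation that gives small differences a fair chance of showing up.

I should bring the serum to 1% (v/v) formic acid before any acetonitrile touches it. Solvent alone clears protein well, but signals can be weaker and noisier, perhaps because hydrophobic metabolites sink with their carrier proteins. That explanation is unproven. Internal standards in the solvent might not warn me, since they have had no time to bind.

The acid volume is the sample volume divided by (stock percentage − 1), so 50 µL takes 5.6 µL of 10% aqueous acid. I will vortex, hold every tube briefly and equally on ice, add 220 µL of cold acetonitrile, mix, chill, spin and keep the supernatant. Blanks and pools get the same treatment. I cannot skimp on the dose or add it to the finished extract, because neither delivers the gain.

I expect higher intensity in both polarities and better repeatability mainly in positive mode. The evidence comes from one laboratory, so I will first extract five pool replicates each way. If signal and precision improve and my priority analytes survive, the whole study gets the acid.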